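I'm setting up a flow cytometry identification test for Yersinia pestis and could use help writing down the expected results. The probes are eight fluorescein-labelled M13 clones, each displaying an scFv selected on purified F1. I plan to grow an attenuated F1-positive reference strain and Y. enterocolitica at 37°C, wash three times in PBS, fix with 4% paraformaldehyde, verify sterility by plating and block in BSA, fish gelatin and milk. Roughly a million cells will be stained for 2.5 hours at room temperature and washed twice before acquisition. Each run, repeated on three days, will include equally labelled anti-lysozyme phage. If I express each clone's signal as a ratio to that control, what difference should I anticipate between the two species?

The scFvs were selected on purified F1 but will meet it after paraformaldehyde, which modifies lysines and can mask epitopes. To erase the species difference, however, fixation would have to destroy nearly all binding sites. Cells grown at 37°C carry abundant F1 as a repeating surface polymer, so partial loss should leave plenty, even if an individual clone suffers. Fixation will not plausibly create F1 epitopes on Y. enterocolitica, and any general stickiness is shared by the anti-lysozyme phage. Since the test itself uses fixed cells, it does not depend on matching live-cell binding.

Expect Y. pestis to give ratios clearly above 1 for most or all eight clones, as a rough estimate several-fold to tens of times the control, depending on affinity and display level. Y. enterocolitica lacks the F1 genes, so its histograms should overlap the control and give ratios near 1. Absolute brightness may vary across the three days, but the separation between species should hold in each run.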